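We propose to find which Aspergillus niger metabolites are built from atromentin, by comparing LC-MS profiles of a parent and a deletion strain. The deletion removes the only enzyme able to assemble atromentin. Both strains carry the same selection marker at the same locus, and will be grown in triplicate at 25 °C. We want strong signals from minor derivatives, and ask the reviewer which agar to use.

Marker effects are the customary objection, but the strains are matched in that respect. More interesting is that a gene's contribution will be judged in a single environment, where plentiful resources can cover for its absence. Mutants lacking the regulator LaeA illustrate this. They lose atromentin on Czapek yeast autolysate agar but keep it on yeast extract sucrose (YES) agar, possibly because the richer medium activates the pathway another way.

Any such rescue needs a complete pathway to activate. Your strain lacks the sole enzyme that assembles the molecule, and no change in gene regulation can supply it. I therefore recommend the usual choice, YES, for its abundant production. Incubate both strains for seven days in darkness, extract three plugs per plate, and pursue peaks that vanish along with atromentin as candidate derivatives.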